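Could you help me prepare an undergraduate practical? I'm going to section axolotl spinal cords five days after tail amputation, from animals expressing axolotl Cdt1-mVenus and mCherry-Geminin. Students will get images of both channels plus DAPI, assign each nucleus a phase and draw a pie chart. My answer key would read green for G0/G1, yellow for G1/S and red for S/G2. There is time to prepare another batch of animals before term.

That key could teach students to put cells about to divide in the G1/S slice. In cultured axolotl cells, these probes give yellow at G1/S and again from G2/M through mitosis. Reports from different labs disagree, so test your own sections first.

Keep the key if early mitoses are red and yellow nuclei have roughly G1 DNA by DAPI. If early mitoses are yellow, or some yellow nuclei have twice the DNA of green ones, add EdU to your next batch.

Inject 400 μM EdU in PBS intraperitoneally at 20 μl/g, allowing 20 minutes out of water under benzocaine-soaked towels. Harvest 24 hours later, which comfortably covers the roughly 9 hours of G2 plus M in spinal cord. Fix, section, and stain with Click-iT 647 and DAPI. Mitoses should be labeled, and if they aren't, try a longer pulse.

Have students count mitoses separately by their condensed chromatin. Then give yellow two lines in the key: G1/S for nuclei without EdU, and probable G2/M for nuclei with it.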